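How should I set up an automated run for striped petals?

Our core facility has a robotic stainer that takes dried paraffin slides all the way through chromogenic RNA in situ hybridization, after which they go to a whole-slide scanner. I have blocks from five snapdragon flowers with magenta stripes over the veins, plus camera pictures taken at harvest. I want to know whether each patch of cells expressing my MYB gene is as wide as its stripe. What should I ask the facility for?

Best answer: Book two scans, with the first before the slides enter the stainer. Snapdragon anthocyanin, although soluble, can survive fixation, dehydration and embedding, so your stripes may still be on the slides. The robot's dewaxing and later treatments will remove them, leaving you to estimate their widths in shrunken slices from pictures of curved petals.

Check a dried, unstained slide under brightfield. If stripes show, scan every section with the wax on, using fixed exposure and white balance. Ask whether the scanner can focus without a coverslip, and use an ordinary microscope if it cannot. Open the files before authorizing the run, and include a sense probe to check for leftover pigment posing as signal.

Rescan afterwards and align each pair by cell outlines and vascular bundles. Mark stripe edges and signal edges separately. Differences smaller than the mismatch at spare landmarks are unresolved.

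The evidence for retention is only qualitative, so check fresh tissue before trusting differences of a few cells. If your trial slide is blank or smeared, use the harvest pictures, matching by veins.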